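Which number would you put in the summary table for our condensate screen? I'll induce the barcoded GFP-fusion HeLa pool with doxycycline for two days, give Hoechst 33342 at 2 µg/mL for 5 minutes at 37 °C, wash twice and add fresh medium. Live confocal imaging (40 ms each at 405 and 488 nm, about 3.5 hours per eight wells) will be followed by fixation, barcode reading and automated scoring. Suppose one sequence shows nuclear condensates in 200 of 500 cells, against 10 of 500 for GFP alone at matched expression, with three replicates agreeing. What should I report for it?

The step I'd examine first is the Hoechst, because it stays on DNA after washing and could alter condensates that depend on chromatin or transcription. To explain your result, though, it would have to create condensates in over a third of the cells carrying this sequence while leaving GFP alone at 2%. Five minutes at 2 µg/mL is a mild stain, and 40 ms exposures give each field little light, so an effect that large is unlikely.

The 3.5-hour session could also let expression or cell condition drift. With normal stage incubation, that should be small after two days of induction. Your constructs are also pooled, so they share early and late fields, and you are comparing at matched expression. Fixation comes after the condensates have been recorded and cannot change those images.

I would put 40% of cells with nuclear condensates (200/500) in the table, with the GFP-only value of 2% (10/500) beside it. That is a 20-fold enrichment, or 38 percentage points above background. State the expression range and the agreement across three replicates, and score the sequence as a clear condensate-forming hit in this assay.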